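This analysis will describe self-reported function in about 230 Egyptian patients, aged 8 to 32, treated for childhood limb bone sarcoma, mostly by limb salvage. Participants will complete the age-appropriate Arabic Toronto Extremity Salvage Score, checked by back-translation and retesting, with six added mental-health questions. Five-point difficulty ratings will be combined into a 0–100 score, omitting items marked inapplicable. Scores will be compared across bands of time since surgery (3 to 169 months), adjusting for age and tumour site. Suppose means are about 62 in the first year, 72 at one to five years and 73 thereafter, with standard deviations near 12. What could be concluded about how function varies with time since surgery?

The Toronto Extremity Salvage Score asks how difficult everyday activities are and rescales the applicable answers so that 100 means no difficulty. Omitting inapplicable items lets people with different routines share a scale. The six mental-health questions will be reported separately so that the score remains a measure of physical function. Each patient contributes to one time band, so the comparison is between different people at different stages after surgery.

The first-year mean is 10 points below the one-to-five-year mean, a gap of about 0.8 standard deviations. If the bands are of broadly similar size, the 95% confidence interval on a difference will be roughly ±4 points. The 10-point gap is therefore clear, while the further 1-point rise is indistinguishable from no change.

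Later bands contain only those who survived and stayed in follow-up, which could raise their means without anyone improving. For that to explain the whole gap, however, the losses would have to be extreme. If a quarter of first-year patients were later lost, they would need to have averaged about 32 for the remainder to average 72, which is hard to reconcile with an overall mean of 62 and a standard deviation of 12. Selection may contribute a few points, but it is unlikely to produce the pattern. Age and tumour site are adjusted for, and lower early scores are expected while patients are healing, completing chemotherapy and undergoing rehabilitation.

Provided the adjusted means are similar to these, we will conclude that self-reported function is about 10 points lower in the first postoperative year than afterwards, with little difference between one to five years and longer follow-up. This is consistent with early recovery followed by a plateau in the low 70s, where some difficulty persists. The result describes group averages among patients in follow-up, and individual courses will vary.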